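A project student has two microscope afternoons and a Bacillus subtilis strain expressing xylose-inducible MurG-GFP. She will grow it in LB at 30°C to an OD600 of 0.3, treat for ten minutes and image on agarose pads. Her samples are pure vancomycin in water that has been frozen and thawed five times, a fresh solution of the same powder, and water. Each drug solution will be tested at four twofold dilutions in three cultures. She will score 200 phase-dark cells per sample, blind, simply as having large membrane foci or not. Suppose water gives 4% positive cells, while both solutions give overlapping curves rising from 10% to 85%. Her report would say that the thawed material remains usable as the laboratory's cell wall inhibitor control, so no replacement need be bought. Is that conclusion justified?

My first worry with a yes-or-no imaging score would be saturation, since a half-degraded stock can look perfect when tested at a large excess. But her curves run from 10% to 85% over an eightfold concentration range, so she is working where the response depends on dose. Losing half the potency would shift the thawed curve by a whole dilution step, which should be plain with three cultures and 200 cells per sample. A small loss could hide, but would hardly matter for a positive control.

Next I wonder whether the foci mean what she needs them to mean. An induced GFP fusion can aggregate, and time on a pad can stress cells enough to move membrane proteins. Yet the water sample gets the same induction and mounting and gives only 4%. Counting phase-dark cells keeps lysed ones out, and blinding protects the judgement of what counts as large. Foci alone would not establish the mechanism of an unknown compound, since membrane disturbances can also redistribute MurG, but this is pure vancomycin, whose target is established. Breakdown products would have to mimic the fresh drug across the whole curve to fool her, which is far-fetched.

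Does the usual advice against repeated thawing outweigh her result? That is a general handling rule, most important for folded proteins and labile compounds. Vancomycin is a small, fairly robust glycopeptide, and she has measured the effect of those five cycles directly. Both solutions do come from one powder, so she has not certified its absolute potency, but the powder is clearly active and the question is whether thawing spoiled the solution.

So yes, I am confident that those results would justify her conclusion. She can report that the thawed stock performs like fresh vancomycin in this assay and remains usable as the control, and you need not buy a replacement.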